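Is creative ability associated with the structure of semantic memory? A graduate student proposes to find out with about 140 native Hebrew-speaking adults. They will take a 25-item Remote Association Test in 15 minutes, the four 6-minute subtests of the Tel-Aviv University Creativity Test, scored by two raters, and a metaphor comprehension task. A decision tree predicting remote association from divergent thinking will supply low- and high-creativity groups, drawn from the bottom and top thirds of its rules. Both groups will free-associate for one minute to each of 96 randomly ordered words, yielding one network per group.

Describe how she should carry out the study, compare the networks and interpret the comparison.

She should first check agreement between raters, fit the tree and form the groups, confirming that they differ in creativity and are comparable in age and education. Metaphor comprehension, which played no part in selection, offers an independent check on the grouping.

After standardizing spellings, she should build a response-by-target count matrix for each group, correlate the 96 targets' profiles and filter both networks identically to the same number of edges. Creative participants may give more responses, so she should repeat this with response counts matched.

She can then compare clustering, mean path length, diameter and modularity. Because each group supplies only one network, significance should come from shuffling participants between groups and rebuilding the networks many times, with participant bootstrapping to gauge stability.

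Reliably shorter paths and lower modularity in the high-creativity group would indicate a more interconnected semantic memory, while similar networks would offer no evidence of a difference for these words. A difference would support a group-level association between creativity and semantic structure, without establishing which causes which.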